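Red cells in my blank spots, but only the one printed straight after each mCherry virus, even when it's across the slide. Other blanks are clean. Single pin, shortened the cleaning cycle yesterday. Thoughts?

That's almost certainly pin carryover from the shortened cleaning cycle. The red follows print order regardless of distance, which virus diffusion or wandering cells wouldn't do. The first blank takes up the residue, leaving later ones clean.

Restore the old cycle, including the full drying step, since liquid left in the pin can carry virus too. Replace the wash liquid, and use fresh blank buffer because the pin may have contaminated those source wells.

To confirm, print mCherry followed by three blanks under each cycle on one slide, with several repeats and separate blank wells for each. Score them at your usual time, around 48 to 72 hours. You should see red in the first blank with the short cycle only. If both show it, sonicate the pin as the manufacturer recommends, inspect the tip for deposits or damage, and check that the wash station and dryer work. Failing that, add a wash and a few waste spots from buffer between viruses, or swap the pin.

Treat any virus spot printed straight after a different virus since yesterday as suspect, because the same carryover is harder to see there. The source wells may be affected too, so reload from clean aliquots before reprinting anything you need to quantify.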